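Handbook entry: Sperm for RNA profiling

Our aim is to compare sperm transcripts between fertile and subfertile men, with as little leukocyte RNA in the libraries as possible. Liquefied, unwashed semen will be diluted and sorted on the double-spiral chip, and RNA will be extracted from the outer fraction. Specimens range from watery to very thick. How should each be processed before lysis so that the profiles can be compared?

Give every highly viscous specimen four passes, returning the outer output to the inlet and discarding the inner output each time. In such semen, even diluted 50-fold, a single pass sends most leukocyte-sized beads out with the sperm. The sperm themselves focus normally, so their yield gives no warning. Any leukocytes carried along would contribute RNA that could be mistaken for a difference between men.

1. Measure the dripping thread after liquefaction, because it sets the number of passes. Up to 2 cm is low viscosity, 2–4 cm is intermediate, and over 4 cm is high.
2. Before the series, spike fluorescent 10-µm beads into plain medium and into a spare diluted aliquot of the thickest specimen. Run each once at the same flow. A much larger share of beads at the sperm outlet with semen shows that your setup is affected.
3. Dilute 1 mL of semen to 50 mL. Four passes leave about 3 mL, so confirm that this is above the system's dead volume.
4. Sort at 2 mL/min per channel. Expect one pass to work well for low-viscosity specimens.
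5. Take high-viscosity specimens through all four passes, however disappointing the start. Separation is poor for one or two passes and then recovers, ending with nearly all beads removed and most sperm kept. Removal is only a little below that from four passes of thin semen.
6. For intermediate specimens, try the same routine first and check carryover in a spiked spare aliquot. Beads shift at this grade too, but the rescue is established only for the high grade.
7. Count sperm and leukocytes in the input and the product, and divide the final totals by the starting totals. This direct count matters because real leukocytes in unwashed semen may not follow the beads.

Release each fraction for extraction on the strength of both its leukocyte carryover and its sperm recovery.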